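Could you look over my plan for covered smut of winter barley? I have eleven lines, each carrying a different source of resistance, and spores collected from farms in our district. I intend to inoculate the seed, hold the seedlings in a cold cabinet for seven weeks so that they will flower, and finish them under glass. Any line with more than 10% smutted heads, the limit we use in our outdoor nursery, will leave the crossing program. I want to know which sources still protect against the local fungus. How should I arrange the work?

The percentage of diseased heads reflects the growing conditions as well as the host and fungus, so your nursery limit may not hold under glass. In wheat with common bunt, long, constant chilling followed by indoor growth can push field-resistant lines past 10%. That evidence is limited and may not extend to barley, so check before discarding anything.

1. Inoculate all eleven lines, plus susceptible and resistant checks, from one spore batch.
2. Sow your nursery in autumn, with at least two randomized blocks and about 140 plants per plot. Repeat the next year.
3. Run your cabinet procedure alongside, using the same batch.
4. Score 100 × smutted heads / total heads, distrusting passes if the susceptible check has little disease.
5. Drop only sources that repeatedly exceed your limit outdoors.

Compare the two settings line by line, since good checks and similar rankings can conceal different verdicts. A failure seen only under glass is unconfirmed. Keep that source, mark it as possibly sensitive to environment, and cross it with another effective one.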